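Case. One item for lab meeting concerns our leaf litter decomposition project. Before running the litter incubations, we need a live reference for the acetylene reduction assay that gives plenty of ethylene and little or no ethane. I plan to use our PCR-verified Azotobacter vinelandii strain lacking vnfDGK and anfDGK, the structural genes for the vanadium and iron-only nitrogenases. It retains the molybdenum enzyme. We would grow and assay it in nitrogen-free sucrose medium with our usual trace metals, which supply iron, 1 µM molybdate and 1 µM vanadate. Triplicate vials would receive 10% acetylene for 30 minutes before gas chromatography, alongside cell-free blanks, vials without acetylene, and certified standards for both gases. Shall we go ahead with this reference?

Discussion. Molybdenum nitrogenase is known to reduce acetylene almost entirely to ethylene, whereas the alternative enzymes also release ethane at a few percent. The deletions remove both alternatives, so appreciable ethane would need another source.

The most plausible route involves the vanadate. The strain retains genes for making the vanadium cofactor, and under molybdenum starvation that cofactor might enter the remaining enzyme and change its products. This depends on whether 1 µM molybdate runs out. A moderately dense culture might hold 200 mg of protein per litre. If 5% is the molybdenum-iron protein, at about 230 kDa with two molybdenum atoms each, demand is roughly 0.09 µM. Supply exceeds that about tenfold. Azotobacter is also known to hoard molybdenum, but that store remains available to the cell, and molybdenum at this level represses the alternative systems. Cofactor substitution is therefore unlikely, and there is little reason to omit vanadate.

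Acetylene could hardly become limiting. Assuming 2 mL of culture under 20 mL of headspace, a vial contains about 80 µmol. At an illustrative 50 nmol per minute per milligram of protein, 30 minutes yields 0.6 µmol of ethylene. That consumes less than 1% of the substrate while giving around 700 ppm of product, which is easily measured.

Oxygen deserves a similar estimate because this organism respires unusually fast. The same vial holds about 150 µmol, against consumption of perhaps 10 to 40 µmol, so an ordinary aerobic assay should not exhaust it. Acetylene does block nitrogen fixation, but half an hour is short relative to a doubling time of several hours, leaving little time for starvation to erode activity.

Finally, ethylene or ethane carried in with the acetylene would appear in the cell-free blanks. Gas made independently of acetylene would appear in the vials lacking it, and the certified standards establish peak identity and separation.

None of these concerns survives as a reason to alter the design. The strain is very likely to give abundant ethylene with little or no ethane, and the reference should go ahead as proposed.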